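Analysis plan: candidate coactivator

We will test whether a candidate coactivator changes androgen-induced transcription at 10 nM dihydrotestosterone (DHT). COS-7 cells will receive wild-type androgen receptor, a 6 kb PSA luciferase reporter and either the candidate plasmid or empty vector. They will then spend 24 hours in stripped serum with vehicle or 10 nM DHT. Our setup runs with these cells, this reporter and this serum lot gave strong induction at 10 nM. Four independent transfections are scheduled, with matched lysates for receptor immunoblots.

An androgen reporter's dose response depends on its promoter and cannot be read from receptor affinity. In COS-7 cells, PSA can respond strongly at 10 nM DHT while barely moving at 1 nM, a dose that readily activates tandem response elements. Plans that scale a high-dose result downward can therefore overestimate induction tenfold or more.

Our question concerns 10 nM, the concentration at which this same system already responds. No prediction crosses doses or promoters, so we will use a standard fixed-dose comparison.

1. We will subtract the instrument blank and average technical replicates. Each independent transfection will count as one observation.
2. We will confirm that empty-vector cells respond to DHT in each run. Reports of PSA reporter sensitivity are mixed across laboratories, and the analyst should use this control to check that our working dose remains effective.
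3. We will normalize signals to receptor protein, so that a change in receptor abundance is not mistaken for a change in activity. Unnormalized values will also be shown.
4. We will express all values relative to vehicle-treated empty-vector cells from the same run. This common reference preserves any effect on basal transcription.
5. We will calculate 100 × (candidate / empty vector − 1), separately for vehicle and DHT.
6. We will average the four log ratios of candidate to empty vector, calculate a 95% confidence interval using the t distribution with three degrees of freedom, and convert the estimate and limits back to percentage changes.

The primary result will be the change at 10 nM, reported beside the change in vehicle. It requires neither a low-dose series nor a more sensitive reporter. Our conclusion will apply to this dose and this transfected promoter, and any later work on low androgen levels or endogenous genes will need its own calibration.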